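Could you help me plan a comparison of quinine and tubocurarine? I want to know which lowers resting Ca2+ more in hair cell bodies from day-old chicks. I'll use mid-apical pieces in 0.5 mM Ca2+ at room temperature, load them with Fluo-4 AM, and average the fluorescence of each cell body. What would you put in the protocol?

Make the lower half of each soma your default region, because it dims when transduction stops. The punctate top could blunt a whole-cell average. It looks unresponsive to tip-link breakage, though just in example images and single-cell profiles, and how it behaves under blockers remains unsettled. Load first, then image both halves at non-saturating gain before and after 100 µM tubocurarine, with a sham in parallel. Should neither dim beyond the sham, check loading and transduction. Should both dim alike, average whole somata. If the lower dims more, compare your drugs there.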